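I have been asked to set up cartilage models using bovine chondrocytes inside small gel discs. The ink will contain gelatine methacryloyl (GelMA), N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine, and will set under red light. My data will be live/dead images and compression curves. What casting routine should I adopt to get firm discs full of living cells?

I should use little DMA and cure promptly at 4 °C, with our ordinary routine run alongside. NIH-3T3 fibroblasts survive this chemistry better when cured cold, and at 4% DMA a bench cure costs about half the viability. The monomer itself kills them, and a freshly set disc still holds most of it unreacted.

To see what chondrocytes need, I'll mix one batch of 4% GelMA with 2% DMA and divide it into three. Two portions go into chilled moulds for about ten minutes at 625 nm and 4 °C. One then gets a ten-minute cold wash and the other a warm one, each with 3 mL of medium per 50 µL disc, since cold washing has no established benefit of its own. The third gets a room-temperature cure and warm wash on the same schedule.

Chilling stiffens some GelMA formulations, so I'll fix its duration and compress discs from every group. I'll stain on day two to catch delayed deaths. Any cold step that raises survival goes into our protocol, and if neither does, I'll cast at the bench.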